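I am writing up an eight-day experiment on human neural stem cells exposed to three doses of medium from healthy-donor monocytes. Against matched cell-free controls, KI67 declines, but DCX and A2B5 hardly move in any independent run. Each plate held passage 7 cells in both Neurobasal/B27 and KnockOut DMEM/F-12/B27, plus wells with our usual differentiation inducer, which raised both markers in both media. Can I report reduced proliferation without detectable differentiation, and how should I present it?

Yes, you can report that. Flat markers are suspect when they come only from Neurobasal/B27, which can conceal differentiation while proliferation drops, or from heavily passaged cells, which can lose their glial response. Your plate layout excludes both explanations. The result holds in passage 7 cells in two bases, including KnockOut DMEM/F-12, and the inducer shows that either marker was able to rise. Go ahead with the data you have.

1. Plot each marker against dose for each base, showing the independent runs, cell-free controls and inducer wells.

2. Fit the model that matches your design: percent positive ~ conditioning × basal medium × dose + (1 | experiment). Include donor effects where relevant.

3. Give confidence intervals for the DCX and A2B5 differences, so readers can see how large an increase remains compatible with your counts.

4. State that conditioned medium reduced proliferation without detectably increasing early neuronal or glial markers over eight days.

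Name the line, passage and media in your methods, and keep the claim to the doses you tested.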